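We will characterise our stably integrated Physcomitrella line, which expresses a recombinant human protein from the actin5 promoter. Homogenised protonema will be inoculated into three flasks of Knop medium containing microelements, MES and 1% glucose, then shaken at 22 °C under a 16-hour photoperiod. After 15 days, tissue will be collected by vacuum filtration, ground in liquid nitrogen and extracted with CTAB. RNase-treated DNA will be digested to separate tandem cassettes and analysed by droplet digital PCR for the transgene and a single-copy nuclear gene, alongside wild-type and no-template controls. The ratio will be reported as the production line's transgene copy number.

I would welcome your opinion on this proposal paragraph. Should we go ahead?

The main question is whether anything about moss distorts the ratio of transgene to reference. Copy number assays developed for diploids usually double that ratio, but protonema is haploid, so reporting it directly is appropriate. Many protonemal cells sit in G2, and older caulonemal cells can endoreduplicate, which glucose and a 15-day culture may encourage. Both processes copy the transgene and reference together, so neither should shift the result. Even if the line became diploid through protoplast fusion during transformation, the ratio would still give copies per haploid genome.

Physcomitrella can also maintain introduced DNA as extrachromosomal arrays, which PCR would count alongside integrated copies. That would matter for a fresh or unstable transformant, but you describe an established, stably integrated line, and the listed medium has no selection to favour such arrays. I see no reason here to reopen that question.

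Tandem integration is common in this moss, and linked copies would enter the same droplet and be undercounted. Your digestion step deals with that directly. The ancestral genome duplication makes paralogues a hazard for reference assays, but you have specified a single-copy gene. Likewise, the native actin5 promoter would only interfere if the assay detected that sequence alone, and the wild-type control would reveal it.

Finally, CTAB extraction suits tissue containing polysaccharides and phenolics, and endpoint droplet counting tolerates modest inhibition. Abundant chloroplast DNA adds to the measured DNA mass but contributes to neither target. Effects of light or glucose on expression do not matter for a DNA measurement.

I would go ahead as planned. I'm fairly confident that these risks are either small or already covered, and that the ratio will be a sound estimate of transgene copies per haploid genome in your production line.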